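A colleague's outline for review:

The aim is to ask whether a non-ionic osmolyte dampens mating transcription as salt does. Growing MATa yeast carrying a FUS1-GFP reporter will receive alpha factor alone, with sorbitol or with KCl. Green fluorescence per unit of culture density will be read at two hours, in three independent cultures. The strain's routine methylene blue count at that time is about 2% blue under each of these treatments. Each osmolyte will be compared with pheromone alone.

The thing I look for in a design like this is death under the combined treatment. Budding yeast given 10 µM alpha factor together with 1 M sorbitol can lose about a third of their number in two hours, and that loss could contribute to a lower bulk signal. Without survival figures, I would recommend 0.75 M KCl with 10 µM alpha factor, which gives about fivefold less death, and ask for counts before anyone interpreted the reporter.

Your outline already supplies the relevant figure. About 98% of cells are alive in this strain, under both combinations, at the time you will read them, and the same is true with pheromone alone. Death therefore cannot account for an appreciable difference between your groups, whatever makes other cultures vulnerable. The spurious signal that death can cause in red fluorescent protein assays does not call for an extra control either, since you are reading GFP in healthy cultures.

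Either osmolyte will do. Keep sorbitol as the non-ionic control, subtract your usual blanks, and run the comparison as outlined.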